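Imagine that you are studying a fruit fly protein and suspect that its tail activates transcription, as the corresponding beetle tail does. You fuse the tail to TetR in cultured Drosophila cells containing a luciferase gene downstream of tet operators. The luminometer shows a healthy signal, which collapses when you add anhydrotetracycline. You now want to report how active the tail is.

Remember that the drug took two things off the DNA: the tail and TetR. Which one made the light? The beetle cannot tell you. In Plasmodium berghei, TetR needs no added domain to drive a reporter. Whether your cells behave that way is something you must check.

So build single-copy lines with and without the tail, matching locus, promoters, reporter and TetR abundance. Measure untreated light output per cell, and subtract the TetR-only value from the fusion value. Only a significant surplus across independent experiments counts as the tail's activity.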